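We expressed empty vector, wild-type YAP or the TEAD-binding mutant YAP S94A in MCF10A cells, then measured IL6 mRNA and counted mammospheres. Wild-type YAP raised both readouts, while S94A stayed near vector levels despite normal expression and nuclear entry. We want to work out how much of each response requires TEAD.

Answering "all of it" would credit TEAD with everything the mutation disrupts. Consider how the signal arises. In a simplified additive model, wild-type YAP gives B + T + S, where B is baseline, T comes through TEAD, and S comes through other partners sharing that surface. S94A also weakens association with serum response factor (SRF), so wild type minus mutant can approach T + S. That sum can be large even when T is negative.

Isolating T therefore requires removing TEAD while keeping YAP intact. Knock down all expressed TEAD paralogs together, and subtract a matched vector control because B may shift:

R = (YAP − vector with TEAD shRNA) / (YAP − vector with control shRNA).

Ideally, R = S/(T + S). Values near zero in healthy cells support a requirement, values near or above one argue against it, and intermediate values suggest partial dependence or incomplete knockdown. Interpret R only if CYR61 and ANKRD1 fall, and check specificity with shRNA-resistant TEAD. Residual TEAD could still contribute. Evidence for the SRF route is limited, so test it with SRF shRNA.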